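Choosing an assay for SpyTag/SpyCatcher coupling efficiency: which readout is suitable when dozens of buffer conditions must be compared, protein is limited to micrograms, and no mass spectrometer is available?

Use SDS-PAGE with Coomassie densitometry. The isopeptide bond survives boiling in SDS, so product appears as a separate, heavier band. Each condition takes only about a microgram of each protein, and four 15-well gels will cover about 48 conditions with controls.

Set up 10 µL reactions in PCR strips with 5 µM SpyTagged protein and 7.5 µM SpyCatcher, diluted from concentrated stocks so that their storage buffer contributes little. The tag should be on a protein, since free peptide gives a small shift. Stop with SDS sample buffer and heat immediately at 95 °C for five minutes.

Work in batches of one gel and run each straight after heating. With the original pair at least, coupling may continue in stored boiled samples, possibly because SpyCatcher refolds, so older samples could make their buffers look better. If you must store them, first check that a half-finished reaction reads the same fresh and after your longest storage.

Run a pilot in PBS first and choose a time that gives about half conversion, because most buffers look identical once the reaction has finished. That will be a few minutes for the original pair. A multichannel pipette keeps the timing even.

Calculate efficiency as product divided by product plus remaining tagged protein, after dividing each band's intensity by its molecular weight. This ratio cancels loading errors. Put an unreacted control and the same reference reaction, freshly made, on every gel, and repeat the best few conditions in triplicate, adding a late time point to check final yield.

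Other readouts are better in particular cases:

- A fluorescently labelled partner read on a gel imager cuts consumption to nanograms. It is also the better choice for the 003 pair, which must be diluted to tens of nanomolar to be timed by hand.
- Fluorescence polarisation with labelled SpyTag peptide suits hundreds of conditions or full kinetics. It reports binding as well as bond formation and responds to viscosity, so confirm hits on a gel.
- Capillary SDS electrophoresis automates the quantification if you already have access to it.

Watch for buffers that upset the gel itself. Potassium and guanidinium precipitate SDS, high salt distorts lanes, and strongly acidic samples turn the dye yellow and need neutralising before heating.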